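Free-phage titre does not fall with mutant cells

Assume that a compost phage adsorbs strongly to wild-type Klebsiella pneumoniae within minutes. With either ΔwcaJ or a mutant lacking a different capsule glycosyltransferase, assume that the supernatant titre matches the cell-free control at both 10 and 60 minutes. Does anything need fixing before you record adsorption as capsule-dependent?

Nothing needs fixing, as this is the pattern expected of a phage that needs capsule to attach. Strong uptake by the wild type shows that the phage stock and assay conditions work.

Trouble arises when a rough mutant continues to bind phage and that binding is credited to another receptor. Certain rough mutants of K. pneumoniae K7 retain large polysaccharide and adsorb substantial amounts over an hour, while a similar-looking one hardly binds. Experience differs across laboratories, which is why each phage and host should be checked with more than one mutant, early and late.

The readings described already meet that standard. Two distinct mutants agree, and the hour-long incubation gives slow uptake time to show. With no leftover binding to explain, a polysaccharide gel or enzyme treatment would not alter the interpretation.

Calculate percentage adsorption as 100 × (control titre − supernatant titre) ÷ control titre, using wild-type samples taken before progeny release. Present both mutants at both times with their replicate variation, and record adsorption as capsule-dependent.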